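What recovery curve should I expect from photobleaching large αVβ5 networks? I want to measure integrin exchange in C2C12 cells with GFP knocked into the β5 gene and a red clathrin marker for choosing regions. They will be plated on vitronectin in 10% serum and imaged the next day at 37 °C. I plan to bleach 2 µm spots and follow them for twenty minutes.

Best answer: Overexpression is what people usually fear in these measurements, but you have tagged the endogenous gene. I would ask instead whether the intended object will be there to measure. When one protein serves in several structures, offering its ligand doesn't determine which will form first, and whichever is present will give a respectable curve.

After a day on vitronectin, expect β5 in focal adhesions. Large networks take about ten days there. Choosing regions by clathrin would steer you towards pits or small plaques, so you could publish their exchange rate under the wrong name. I can't predict whether it would be faster or slower than the true value.

For networks within one to three days, plate on fibrillar collagen I and keep the serum. Nobody knows why this works, so don't assume that a dilute acidic coating will do. Combine cold collagen stock, 10× DMEM and 10× reconstitution buffer at 8:1:1, confirm a pH near 7.4, spread very thinly, and polymerize for 30 minutes at 37 °C in 5% CO₂. The speed advantage hasn't been quantified, so inspect both coatings at 24, 48 and 72 hours before booking long sessions.

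Choose bleach spots from the interconnected β5 pattern, and confirm its identity with stonin1 in sister dishes. Most of the network has no clathrin, so analyse spots with and without it as separate groups.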